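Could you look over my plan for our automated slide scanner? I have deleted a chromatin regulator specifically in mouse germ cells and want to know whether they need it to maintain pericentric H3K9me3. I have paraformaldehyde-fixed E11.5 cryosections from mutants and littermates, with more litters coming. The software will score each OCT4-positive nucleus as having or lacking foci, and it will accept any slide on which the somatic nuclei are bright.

Change the slide preparation before scanning. After routine fixation, even normal E11.5 germ cells can appear to lack H3K9me3 beside bright somatic nuclei. Your quality check would pass those slides, and false negatives in both genotypes could hide a real effect.

Wash off the embedding medium, then fix every section again for 30 minutes at 37 °C before blocking. Using 4% paraformaldehyde is reasonable. This preserves the signal, so do not substitute antigen retrieval. Scan with identical settings, and verify any genotype difference in nuclear spreads from your coming litters.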